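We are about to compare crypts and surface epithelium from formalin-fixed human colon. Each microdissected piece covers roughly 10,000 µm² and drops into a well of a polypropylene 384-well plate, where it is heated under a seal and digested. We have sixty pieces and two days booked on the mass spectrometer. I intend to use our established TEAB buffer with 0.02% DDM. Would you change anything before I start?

The usual approach is to add a little DDM against adsorption, and its flaw is that it can cost identifications where there is little adsorption to prevent. That concern arises with fixed tissue processed in droplets hanging from Teflon, for which 13 µL of detergent-free 25 mM TEAB is the better first choice. Even there, experience varies, and you would want to test it against a DDM condition.

Your pieces are heated and digested in polypropylene wells. The liquid rests against plastic that binds proteins and peptides, and nothing has to stay suspended. Keep your 0.02% DDM and go ahead.

Spin the plate so that the tissue reaches the bottom, confirm that each well contains its piece, and seal it firmly. Use your established heating and digestion times. Spread crypt and surface samples across the plate and randomise the injection order. Carry reagent blanks and tissue-free membrane cuts through the same preparation, and check that your first injections reach your normal depth before running the rest.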